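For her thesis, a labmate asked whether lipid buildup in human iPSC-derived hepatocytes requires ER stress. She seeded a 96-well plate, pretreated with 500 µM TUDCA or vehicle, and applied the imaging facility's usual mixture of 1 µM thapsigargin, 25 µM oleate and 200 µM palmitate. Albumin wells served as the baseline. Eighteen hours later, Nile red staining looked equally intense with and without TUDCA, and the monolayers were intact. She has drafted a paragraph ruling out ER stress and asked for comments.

The paragraph should wait, because this outcome is expected at 200 µM palmitate even in cells where TUDCA works well at 0–50 µM. Intact monolayers do not exclude that masking.

Her baseline also leaves a question open. Comparing the mixture with albumin lumps together the effects of feeding fat and adding thapsigargin. At this load, thapsigargin may account for less than half of the staining. That shrinks the room for rescue without wholly explaining its absence. An overloaded chaperone is a plausible but unproven further cause.

I would ask her to repeat the plate in this way.

1. Most importantly, she should use four palmitate levels, 0, 50, 100 and 200 µM, and name the lower two as primary in advance. All need 25 µM oleate so that stressed cells have something to store.
2. Each level should have fatty acids alone, with TUDCA, with thapsigargin, and with both, at her existing doses and with TUDCA given first. With albumin and the two single-drug controls, triplicates fill 57 wells.
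3. From lipid per cell at 18 hours, she should take the matched values for fatty acids (F), added thapsigargin (S), and both drugs (R). Then (S − F)/S shows how much signal the stressor supplies, and (S − R)/(S − F) shows how much of that is reversed, provided S is well above F.
4. She should compare nuclear counts and look for any TUDCA effect on fatty acids alone. A 24-hour pretreatment with 20 µM obeticholic acid offers a positive control in the full mixture.
5. A sister plate should be harvested around 4 hours to see whether TUDCA suppresses CHOP and spliced XBP1. Otherwise, flat lipid readings are hard to interpret.
6. Because the useful range may shift with donor and albumin ratio, she should pick the lowest load that clearly separates S from F and repeat it in fresh differentiations.

If rescue appears only with little palmitate, she can write that ER stress probably contributes under those conditions, noting that TUDCA is not specific.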